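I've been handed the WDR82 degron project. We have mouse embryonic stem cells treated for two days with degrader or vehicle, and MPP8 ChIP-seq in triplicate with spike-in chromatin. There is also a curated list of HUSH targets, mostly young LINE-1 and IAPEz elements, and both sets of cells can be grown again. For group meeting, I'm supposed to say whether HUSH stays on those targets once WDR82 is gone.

These tracks can only tell me about MPP8, which also binds without HUSH, notably at TRIM28-bound LTR elements. At IAPEz, its signal could climb while HUSH leaves, and neither the curated list nor spike-ins would reveal that. I need ChIP for TASOR, the defining subunit, in both vehicle and degrader, ideally through an endogenous tag. I'll split targets by TRIM28 occupancy and calculate log2(degrader/vehicle) for each protein. TASOR down with MPP8 up means HUSH loss with more independent MPP8 binding. Until then, my slide says HUSH at TRIM28-bound sites is unresolved.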